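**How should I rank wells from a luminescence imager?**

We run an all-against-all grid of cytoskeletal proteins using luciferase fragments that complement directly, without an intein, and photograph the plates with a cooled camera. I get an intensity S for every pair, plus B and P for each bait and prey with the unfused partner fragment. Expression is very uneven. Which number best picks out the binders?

**Best answer:** Use height above a measured background line. Image dozens of presumed non-binding pairs with your grid, covering its B × P range. Fit log S = α + β·log(B × P) to them alone, then rank everything by log S − α − β·log(B × P).

Simply dividing by B × P assumes β is one. When background climbs more slowly, that overpenalizes bright constructs and gains little. This can happen with split-intein reporters. I can't vouch for your format, but your fitted slope will tell you.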